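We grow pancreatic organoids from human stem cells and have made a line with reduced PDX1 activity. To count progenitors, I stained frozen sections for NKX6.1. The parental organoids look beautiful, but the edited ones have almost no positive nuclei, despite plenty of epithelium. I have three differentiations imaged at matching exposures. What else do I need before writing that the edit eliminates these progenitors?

You need evidence that your stain detects weakly expressing cells. PDX1 acts upstream of NKX6.1, so edited progenitors could persist below a detection limit that parental cells easily clear.

Optimize on adjacent edited sections, with no-primary controls. Compare citrate retrieval, acetone (−20°C for 10 minutes, then 10 minutes drying before blocking), and both. Acetone's support comes only from limited PAX7 work, and it can harm other epitopes. Use the best specific stain on both lines, score number and brightness separately, and check another progenitor marker, such as SOX9, before claiming elimination.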